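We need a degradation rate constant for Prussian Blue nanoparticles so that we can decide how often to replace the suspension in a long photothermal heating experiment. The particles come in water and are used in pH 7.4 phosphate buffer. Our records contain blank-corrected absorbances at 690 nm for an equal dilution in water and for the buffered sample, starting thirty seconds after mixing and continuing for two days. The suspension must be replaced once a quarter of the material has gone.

Absorbance is A = εlc, where ε is absorptivity, l is path length and c is intact concentration. Entering pH 7.4 reversibly blue-shifts the band within seconds, lowering ε by roughly a fifth without changing c. Therefore:

A(buffer, t) / A(water) = [ε(buffer) / ε(water)] × c(t)/c(0).

That prefactor alone would consume most of the allowed loss. Dividing by the thirty-second buffer reading cancels ε:

f(t) = A(buffer, t) / A(buffer, 30 s) ≈ c(t)/c(0).

If ln f falls linearly with time, its slope is −k, and replacement is due at −ln(0.75)/k. Otherwise, find where f reaches 0.75.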